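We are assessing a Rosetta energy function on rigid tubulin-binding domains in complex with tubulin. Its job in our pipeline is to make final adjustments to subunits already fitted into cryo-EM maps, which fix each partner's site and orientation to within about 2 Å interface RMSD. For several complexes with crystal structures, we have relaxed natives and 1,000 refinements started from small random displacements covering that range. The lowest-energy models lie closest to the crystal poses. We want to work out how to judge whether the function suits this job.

Most people would plot energy against RMSD for these refinements and look for a funnel at the crystal pose. That is the right test here, as follows from how the points arise.

A refinement is a short search that settles near its starting placement. It draws poses into a funnel from only about 3–4 Å interface RMSD. A collection of refinements therefore describes the neighbourhoods of its starting points, and it supports a verdict when those neighbourhoods cover the poses the function must choose among.

In global docking, that condition can fail. The native is supplied, while distant rivals must be hit by chance. Even 100,000 random starts can miss a deeper false funnel, and neither cluster polishing nor agreement between half-runs rules one out. That question calls for replica exchange before refinement.

Here, the maps fix the placement to about 2 Å. Every candidate starts within refinement's reach of the correct pose, and a basin on another face of tubulin never enters the contest. The existing displacements cover the relevant region, so the ordinary local analysis follows.

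1. Use the same monomers and refinement protocol for the displaced starts and the crystal-superimposed reference, so that preparation does not create an energy gap.
2. Calculate each model's interface energy as E(complex) − E(separated partners), which isolates the contribution of binding.
3. Calculate its interface RMSD from the crystal structure, and plot both sets together.
4. Count the models below both the reference's median energy and its 75th-percentile RMSD to measure recovery.
5. Check that the lowest energies form a well-populated group overlapping the reference, with no clearly deeper group displaced from it.

If those checks hold, accept the function for finishing map-fitted models of this kind. Report the result as a validation of local refinement, which is all the pipeline asks of it.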